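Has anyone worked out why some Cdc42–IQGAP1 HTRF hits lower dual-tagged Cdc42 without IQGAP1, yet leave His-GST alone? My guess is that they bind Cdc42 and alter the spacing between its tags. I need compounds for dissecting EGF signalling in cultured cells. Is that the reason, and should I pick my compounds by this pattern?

Binding is the likely cause, although aggregation or unfolding could look the same, and altered spacing is conjecture. Keep these hits, since some disrupt the native complex. The pattern cannot choose your cell tools, though: it occurs both with blockade of EGF-induced Cdc42 activation and with activation largely intact.

Compare their binding to GST-free Cdc42 and an identically tagged and labelled unrelated protein. Take selective binders, plus hits flat in both controls, through native co-immunoprecipitation. Then choose disruptors that reduce active Cdc42 in serum-starved cells given 50 µM for 2 h before 100 ng/mL EGF for 10 min.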